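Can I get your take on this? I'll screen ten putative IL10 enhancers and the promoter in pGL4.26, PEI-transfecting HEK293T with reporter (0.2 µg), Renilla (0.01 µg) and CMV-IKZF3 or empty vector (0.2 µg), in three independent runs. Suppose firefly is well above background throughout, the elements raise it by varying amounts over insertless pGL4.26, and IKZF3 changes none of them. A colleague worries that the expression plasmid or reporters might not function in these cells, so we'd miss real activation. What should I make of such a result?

Let's split your colleague's worry into its two halves. If the reporters didn't function, we would see background firefly or no differences between inserts. Instead, we have strong signal and element-dependent increases over the insertless vector. So delivery, transcription and detection work, and the weaker constructs in particular should have room to rise.

Next we take the expression plasmid, which those signals don't directly test. CMV is very active in HEK293T, and plasmids mixed into the same PEI complexes largely enter the same cells. With equal masses of effector and reporter, we would need something like a faulty construct to get no IKZF3. That is unlikely for a sequence-verified plasmid, and one western blot or nuclear stain would close the gap.

Then we ask how far the result travels. HEK293T cells lack T cell activation signals and lymphoid partners such as IKZF1, and transient plasmids don't reproduce native chromatin or looping. That could matter considerably for a factor that works through chromatin complexes. It limits our conclusion about T cells, but it doesn't undermine the test of whether adding IKZF3 is enough here.

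We should read this as a credible negative: the elements have regulatory activity, and IKZF3 alone does not transactivate them or the promoter in HEK293T. We can confirm the protein and glance at raw Renilla values, without rebuilding the screen. If we want to know whether IKZF3 contributes to endogenous IL10 expression, the next experiment is to perturb it in primary CD4 T cells.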